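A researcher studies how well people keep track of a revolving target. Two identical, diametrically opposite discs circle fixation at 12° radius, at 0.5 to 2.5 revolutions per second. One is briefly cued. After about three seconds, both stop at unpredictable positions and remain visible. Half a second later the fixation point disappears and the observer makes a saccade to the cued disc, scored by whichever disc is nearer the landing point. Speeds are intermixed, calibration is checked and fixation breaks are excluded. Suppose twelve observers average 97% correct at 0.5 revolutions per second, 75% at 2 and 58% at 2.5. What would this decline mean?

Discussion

Start by converting the scores. With two discs, guessing gives 50%, so if observers either retain the target or guess, the retained proportion is twice the accuracy minus one. That gives 94% at 0.5 revolutions per second, 50% at 2 and 16% at 2.5. The task is to locate where that information is lost.

Consider the response first. Saccades to fast targets can miss, but these discs have been stationary for half a second and lie 24° apart. Ordinary landing errors of a degree or two cannot change which is nearer. The movement and the memory delay are the same at every speed, and 97% in the slow condition shows that both are manageable.

Next consider the stimulus, since a screen presents successive positions instead of continuous motion. Even at 60 Hz, the fastest disc advances only 15° around the circle per frame, far short of the 90° at which its match to the next frame becomes ambiguous. Those jumps span about 3° of visual angle, so smoothness could influence the exact threshold, but the display preserves identity. Each location is passed five times per second at most, well within peripheral flicker resolution.

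Finally, faster trials contain more travel: 1.5, 6 and 7.5 revolutions in three seconds. If each revolution carried a fixed chance of loss, 94% retention at the slowest speed would predict roughly 89% and 87% correct at the faster ones. The observed scores are much lower, so distance alone does not account for them. Unpredictable stopping prevents observers from anticipating the endpoint, while intermixed speeds and fixation control deal with order effects and pursuit.

The decline therefore means that observers increasingly lose track of which disc was cued as rotation speeds up. For this display, covert tracking reaches its 75% threshold at about 2 revolutions per second and approaches chance by 2.5. That reading can be held with high confidence, and it needs no additional control.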